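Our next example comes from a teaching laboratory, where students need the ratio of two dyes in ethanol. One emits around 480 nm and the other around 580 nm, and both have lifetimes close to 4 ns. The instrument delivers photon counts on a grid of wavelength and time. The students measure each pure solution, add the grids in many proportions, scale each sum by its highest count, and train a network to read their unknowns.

Should we change anything? Recall when training on sums becomes risky. If the dyes have almost the same spectrum, the network may seize on minute spectral differences that do not carry over to real mixtures. Provided the lifetimes differ, we can redirect it by dropping the weak channels and making every decay start at one.

Now look at where these dyes emit. Their bands are a hundred nanometers apart. A slight spectral distortion will hardly make one look like the other. And think about what making every decay start at one would leave us: practically the same four-nanosecond curve in every channel, whatever the ratio. We would have erased the answer.

The students should therefore keep their plan. They subtract background, express the references per unit concentration at equal exposure, form the sums, and apply one scale factor to each complete grid, including the unknowns. Then they run a few solutions of known ratio, as they would for any calibration. Here, color carries the information, and we want the network to use it.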